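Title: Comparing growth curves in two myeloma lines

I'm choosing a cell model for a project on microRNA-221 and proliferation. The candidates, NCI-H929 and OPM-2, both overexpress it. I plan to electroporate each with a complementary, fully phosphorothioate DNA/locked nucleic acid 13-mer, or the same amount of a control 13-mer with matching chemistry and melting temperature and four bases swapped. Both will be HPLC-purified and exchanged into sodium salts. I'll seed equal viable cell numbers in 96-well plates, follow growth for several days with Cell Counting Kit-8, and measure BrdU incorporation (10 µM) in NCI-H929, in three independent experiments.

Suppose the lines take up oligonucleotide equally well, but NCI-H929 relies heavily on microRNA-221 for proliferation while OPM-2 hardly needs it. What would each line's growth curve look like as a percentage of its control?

Let's start with what these readouts assume. Plate growth assays are easiest with adherent cells that stay put during washing and reduce dye at a steady rate per cell. Our myeloma cells grow in suspension, but Cell Counting Kit-8 makes a soluble product and needs no washes, so attachment is irrelevant. For BrdU, we simply spin the cells down or use flow cytometry. Arrested cells can enlarge and reduce more dye each, and any mercaptoethanol in the medium can add background. With medium blanks, those effects might soften a large difference but are unlikely to erase it, and BrdU gives us an independent check.

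Next, an antisense inhibitor needs to reach its target and last long enough to matter. Myeloma cells are difficult to lipofect, but we are electroporating and have stipulated equal uptake. The phosphorothioate and locked nucleic acid chemistry resists nucleases, and the locked residues let a 13-mer bind tightly. Over several days we expect roughly two or three divisions, diluting it about four- to eightfold. That could weaken a marginal dose late on, but should leave time for the curves to separate.

Could backbone toxicity or the pulse itself make both lines look dependent? It would have to hit the inhibitor wells much harder than the controls. With the same pulse, dose, chemistry, purification and counterion, we have little reason to expect that, so it should largely divide out.

So we draw both curves starting at 100% of their own control. OPM-2 stays close to 100%, because overexpressing a microRNA does not mean needing it. NCI-H929 lags for roughly a day while targets such as p27 accumulate, then falls progressively, with lower BrdU incorporation. As a rough illustration, losing one doubling by day four would put it at 50%, even though the cells may still be multiplying. It may level off as inhibition fades. NCI-H929 would be our model, with OPM-2 as a useful insensitive comparator.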